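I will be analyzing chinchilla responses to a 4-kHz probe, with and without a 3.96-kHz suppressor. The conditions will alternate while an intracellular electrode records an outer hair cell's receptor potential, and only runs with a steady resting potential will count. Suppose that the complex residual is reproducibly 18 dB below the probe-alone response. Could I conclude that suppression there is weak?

The obvious fear is a deteriorating preparation, but alternating conditions during stable runs takes care of that.

A small net difference also makes me ask whether unlike responses have been pooled, muting some of them. Group averages in search tasks do this, disguising a few people's wholesale copying as general forgetting. At the round window, these tones give a residual about 18 dB down because currents from different places cancel, whereas an octave-higher suppressor gives about 8 dB down from its own place.

That cancellation requires many cells with different phases. My electrode measures one cell's own potential, so there is no such sum. I'll keep the nearby suppressor, and would report that at these levels it changes this cell's response by only about an eighth.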